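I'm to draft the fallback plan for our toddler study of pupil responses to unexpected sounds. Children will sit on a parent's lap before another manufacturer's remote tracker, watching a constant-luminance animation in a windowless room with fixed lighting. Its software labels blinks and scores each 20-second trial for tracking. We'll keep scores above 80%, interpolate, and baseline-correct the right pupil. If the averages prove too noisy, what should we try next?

Changing light would be everyone's first suspect, but both the room and the animation are held constant.

My instinct would be to raise the cutoff to 95%. That assumes the score can see the defect I want to remove. When a scoring system lets one sort of gap go free, and faults can be mistaken for that sort, the damaged records may rank among the best. Tightening the threshold then shrinks the sample while leaving them in it.

A toddler who buries half her face in a sleeve for eight seconds might be recorded as blinking. We'd keep that trial and draw a line through the missing response, or subtract a baseline that barely existed. After a stricter cutoff failed too, we might decide that toddlers don't respond reliably.

SMI's tracking ratio has this weakness: blink-labelled samples aren't counted as lost, and apparently no gap is too long for the label. I don't know whether our software behaves likewise, so finding out comes first.

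I'll export the right eye's raw data and calculate the share of each trial with a positive diameter and no blink label. Plotted against the score, this should expose any highly rated but poorly covered trials. In those I'll examine both eyes, expecting true blinks to be brief and shared. Then I'll rescreen on measured coverage and longest blink, starting with a limit of 5,000 ms for trials and 500 ms for baselines, and recompute the averages from what remains.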